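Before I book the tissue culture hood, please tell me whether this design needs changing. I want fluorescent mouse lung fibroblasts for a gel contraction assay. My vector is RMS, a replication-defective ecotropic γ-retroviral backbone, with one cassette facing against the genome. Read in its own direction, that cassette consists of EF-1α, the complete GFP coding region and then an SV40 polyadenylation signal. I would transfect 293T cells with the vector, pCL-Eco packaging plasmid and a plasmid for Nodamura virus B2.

Your design can stay as it is. The thing I looked at was where the polyadenylation signal sits. In the ecotropic Q vector made in 293T cells, B2 lowers titer when such a signal lies inside a genome-sense intron just after the inverted EF-1α promoter. That arrangement is meant to stop the opposing transcript almost as soon as it starts.

Your signal comes after GFP and is simply the normal end of the gene. Your producers will make the whole opposing transcript, and that is the setting in which B2, a suppressor of RNA interference, is useful. It increases RMS titers with several different inverted promoters.

Use your usual transfection. With calcium phosphate, 2 μg each of vector and pCL-Eco suits a 9.5 cm² well, and 1 μg of B2 plasmid is a reasonable addition. Titer on mouse cells at a dose that turns less than a quarter green. The green fraction times the number seeded, divided by the supernatant volume in mL, gives transducing units per mL. Book the hood and include B2.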